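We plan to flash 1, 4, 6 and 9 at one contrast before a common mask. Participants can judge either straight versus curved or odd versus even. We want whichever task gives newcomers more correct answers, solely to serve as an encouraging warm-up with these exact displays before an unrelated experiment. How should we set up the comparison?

This resembles a design in which accuracy collects credit from an unintended source. If a mask hides some items especially well, and those share an answer, seeing nothing becomes a useful clue. Here 1 and 4 might vanish more often, rewarding a guess of "straight". That could mislead someone who took the accuracy gap as evidence about processing.

But you only want people to get answers right, using the very displays you'll be testing. A successful guess counts towards that as fully as a clear sighting. The effect may well occur, and the higher-scoring task is still the one you want.

Use the ordinary method. Give all digits identical settings, and choose an interval from pooled accuracy that keeps both tasks below ceiling. Test newcomers in counterbalanced order, with the warm-up's intended length and feedback, and pick the task with the higher percentage correct.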